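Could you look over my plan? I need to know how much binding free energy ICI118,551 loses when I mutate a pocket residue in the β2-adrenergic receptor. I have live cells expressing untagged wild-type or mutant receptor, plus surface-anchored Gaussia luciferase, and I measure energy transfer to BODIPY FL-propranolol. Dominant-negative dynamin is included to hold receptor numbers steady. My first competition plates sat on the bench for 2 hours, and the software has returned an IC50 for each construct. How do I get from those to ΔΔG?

Repeat both titrations with the 2-hour incubation on ice before calculating any energy. Your bystander BRET signal reflects surface receptor density as well as occupancy, and the dynamin mutant does not stop receptors arriving. At room temperature, low ICI118,551 concentrations raise the β2 signal above tracer alone, so the fitted IC50 is unreliable. Ice restores a normal curve. Receptor externalization is a plausible but untested cause, and you cannot assume that the error will cancel between constructs.

1. Transfect each receptor with luciferase and dominant-negative dynamin at about 20:1:5. The whole tracer signal is only about 0.01–0.03 BRET units, so a poorly expressed mutant may show nothing.
2. Add 300 nM tracer and the competitor series in HEPES-buffered saline. Give each construct tracer-only, tracer-free and saturating-competitor wells.
3. Hold the plates on ice for 2 hours. Since the mutant is uncharacterized, keep a duplicate at room temperature.
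4. Add 5 µM native coelenterazine without washing, and read promptly. Divide emission at 530 nm by that at 480 nm.
5. Subtract the tracer-free ratio, normalize to tracer alone, and look for a reproducible rise above 100% at low doses. Do not delete it or hide it by fixing the top plateau. If it survives chilling, test for optical interference in cells without transfected receptor.
6. Fit the monotonic cold curves to a one-site model. Cold slows binding, so check that a longer incubation leaves each IC50 unchanged.
7. Measure the tracer Kd on ice for each construct, since the mutation may alter that too. Calculate Ki = IC50/(1 + [tracer]/Kd).
8. Calculate ΔΔG = RT ln(Ki,mutant/Ki,wild type), with RT about 2.3 kJ/mol on ice. A positive value means weaker binding to the mutant.

Report the temperature with the result, because the energy difference may not be the same at 37 °C.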